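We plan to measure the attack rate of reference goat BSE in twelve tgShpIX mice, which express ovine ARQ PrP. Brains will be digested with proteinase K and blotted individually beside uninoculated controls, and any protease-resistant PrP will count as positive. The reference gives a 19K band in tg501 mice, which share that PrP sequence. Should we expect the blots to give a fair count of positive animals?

A familiar marker is entering a different host, and markers can lose their exclusivity on such moves. Astrocyte-selecting beads, for example, also retrieve myelin-lineage cells from juvenile mouse brain, probably through a shared antigen. The harm comes when the marker is used to decide between identities.

Band size has that weakness. Goat BSE gives scrapie-like 21K in a minority of tgShpIX brains, despite its uniformity in tg501. Naming an unknown isolate thus takes individual blots and a comparison of hosts, with BSE least efficient in VRQ mice.

This count, though, accepts either size. A brain that shifts from 19K to 21K remains positive, and the total is unchanged. Expect a fair count, and divide positive animals by animals assessed in the ordinary way.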